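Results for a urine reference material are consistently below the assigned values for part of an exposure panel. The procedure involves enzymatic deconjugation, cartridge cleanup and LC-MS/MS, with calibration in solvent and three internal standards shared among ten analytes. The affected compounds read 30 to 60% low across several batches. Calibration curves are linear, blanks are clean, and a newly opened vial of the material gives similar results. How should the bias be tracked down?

My first suspicion is that the shared internal standards are not tracking the affected compounds through extraction or ionisation, and solvent calibration leaves that difference uncorrected.

Start by spiking urine before the cartridge and after extraction, in triplicate, at roughly three to five times the native concentration. Include unspiked urine and an equivalent solvent standard. Subtract the native signal and compare absolute areas, including those of the internal standards, because ratios can hide where the loss occurs.

- If the pre-extraction spike is low against the post-extraction spike, the loss is in preparation. Analyse the load, wash and a second, stronger eluate. Adjust loading pH or weaken the wash for breakthrough, and strengthen the eluent for retained material. If it is in none of them, check evaporation. If losses persist, compare another sorbent across the panel, since with an acidic wash and ethyl acetate elution, Oasis HLB can lose some acids and phenols, and Bond Elut Plexa some polar neutrals.
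- If the post-extraction spike is low against solvent, the cause is ion suppression. Dilute the extract five- to tenfold, improve the cleanup, or move the peaks away from the suppressed region.
- If both spikes are fine, suspect incomplete deconjugation, which free-analyte spikes cannot reveal. Run the reference material with two to five times the enzyme, for four hours and overnight, checking the buffered pH. Sulfate conjugates need sulfatase activity, which Helix pomatia preparations have and E. coli glucuronidase lacks. Test this first if the low compounds are the heavily sulfated ones.
- If all of those pass, compare your stocks with an independent certified source, checking purity and salt corrections. An over-strength calibrator gives low results with perfectly linear curves.

Before going to the bench, check that the certificate uses your units and measures the same thing, particularly free versus total analyte.

The most durable fix for recovery or suppression bias is a labelled standard for each affected compound, added before hydrolysis. Failing that, take calibrators in low-background pooled urine through the whole procedure, or use standard addition. Confirm the fix over three batches, and review earlier sample results, which probably share the bias.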